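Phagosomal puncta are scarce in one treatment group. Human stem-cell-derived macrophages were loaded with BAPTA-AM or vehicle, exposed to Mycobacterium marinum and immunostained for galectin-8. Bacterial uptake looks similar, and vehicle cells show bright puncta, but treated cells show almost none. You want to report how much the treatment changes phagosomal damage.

Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM can remove the signal from phagosomes that are still damaged. Co-stain for galectin-3, which tolerates chelation, and segment it independently. Calculate infected minus uninfected mean galectin-3-positive compartments per cell, and compare treatments, paired by experiment. Score galectin-8 separately as a response, without pooling the markers. Steady or increased galectin-3 points to failed galectin-8 recruitment. Measure release of preloaded dextran if both markers fall, or if small lesions matter, because galectin-3 favours extensive damage.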